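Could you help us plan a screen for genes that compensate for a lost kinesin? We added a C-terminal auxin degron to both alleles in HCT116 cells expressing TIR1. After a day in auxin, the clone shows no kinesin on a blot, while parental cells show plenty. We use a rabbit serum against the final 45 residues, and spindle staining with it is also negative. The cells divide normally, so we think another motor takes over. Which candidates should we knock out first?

First show that your antibody detects the tagged kinesin in cells grown without auxin. Your screen assumes the motor is gone, but a serum against a short tail can depend on the free terminal carboxyl group. Fusion removes that group, so binding can vanish even on a denaturing blot with every residue present. Your cells might divide normally because they still have their kinesin. Evidence for this failure is limited and its mechanism untested, so check your own serum as follows.

1. Obtain an antibody against a region far from the degron. An anti-tag antibody detects the fusion too, but cannot exclude leftover untagged kinesin.
2. Run parental and tagged cells, each with and without auxin, on replicate blots. Probe one with each antibody.
3. Require a band at the native apparent mass plus the tag mass in the untreated clone. If only the new antibody finds it, reserve the tail serum for detecting native protein. If the serum finds it, the serum is suitable. If neither does, expression is unconfirmed.
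4. With an antibody that passes, calculate depletion as 1 − (signal with auxin / signal without auxin), using loading-normalised signals in the linear range.
5. Dilute untreated tagged lysate to find the detection limit. Parental dilutions cannot establish that the fusion is detectable.
6. Inspect smaller bands, since processing could separate the motor domain from its degron. Fragments that shift in the clone retain the tagged end.
7. Repeat the staining with antibodies against other regions, since binding partners can also mask epitopes in fixed cells. Score many spindles chosen by tubulin alone, and stain another spindle protein to test access.

Start choosing candidates once you have seen a detectable fusion band fall while division continues. If the band holds steady, work on the degron first, because there is no loss for another motor to compensate for.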